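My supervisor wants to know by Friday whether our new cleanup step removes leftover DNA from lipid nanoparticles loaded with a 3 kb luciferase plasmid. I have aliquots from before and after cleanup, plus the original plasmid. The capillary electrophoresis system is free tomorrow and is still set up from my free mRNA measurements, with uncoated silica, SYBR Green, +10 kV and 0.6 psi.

I can't reuse that setup. Although it resolves mRNA, free plasmid would travel with the stained particles, and even a failed cleanup could look perfect. I'll suppress electroosmotic flow with a one-minute dynamic neutral coating rinse, then run at −10 kV with 0.6 psi forward pressure. Leftover DNA should appear at about 2–3 minutes, with particles following from about 4. Since support for these conditions is still slim, I'll check that a plasmid spike raises the early peak proportionally, then measure both aliquots against matrix-matched standards.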